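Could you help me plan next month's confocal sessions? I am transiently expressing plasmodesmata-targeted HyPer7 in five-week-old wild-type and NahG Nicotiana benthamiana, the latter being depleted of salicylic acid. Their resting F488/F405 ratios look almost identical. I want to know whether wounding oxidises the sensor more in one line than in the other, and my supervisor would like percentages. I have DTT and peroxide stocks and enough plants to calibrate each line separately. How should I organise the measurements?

Your first job is to find out which way DTT moves the ratio. In salicylic-acid-depleted leaves it can oxidise HyPer7, even when resting ratios look normal. Using that reading as zero would make NahG seem falsely reduced. The evidence comes from limited conditions, so check your own plants.

Infiltrate 10 mM DTT or mock into both lines, wounded and unwounded, and image at three minutes. Discard any DTT endpoint that is not below mock, however steady it looks.

Also co-express plasmodesmata-targeted ascorbate peroxidase (APX), without DTT, beside an enzyme-free control. Your Rmin comes from whichever single treatment reproducibly lowers the ratio most.

For Rmax, give APX-free leaves 10 mM peroxide for three minutes, confirming saturation with a 0.1–10 mM series. Then compute 100 × (R − Rmin)/(Rmax − Rmin), which is an index and gives no peroxide concentration.

If NahG has no valid minimum, use matched wild-type endpoints for both lines and call the scale wild-type-referenced. Should their maxima differ, report ratios relative to wild-type mock. Distrust any genotype difference that is absent from the raw ratios.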